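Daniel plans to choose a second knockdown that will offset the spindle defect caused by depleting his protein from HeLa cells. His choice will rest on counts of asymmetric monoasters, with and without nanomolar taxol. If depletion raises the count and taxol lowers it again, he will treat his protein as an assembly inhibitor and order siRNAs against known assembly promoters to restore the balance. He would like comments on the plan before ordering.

Taxol-rescued asymmetry can follow the loss of an assembly promoter, as it does with DRG1 in HeLa cells. Daniel's counts would show involvement in spindle dynamics, but he could end up removing two promoters while expecting them to cancel. With results differing across labs, he should check whether his depletion actually speeds plus ends by comparing mitotic EB3 comets against controls. His protein's own direction must come from agreement between purified-protein polymerisation and cellular spindle regrowth after chilling. He should run those first and choose the partner afterwards.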